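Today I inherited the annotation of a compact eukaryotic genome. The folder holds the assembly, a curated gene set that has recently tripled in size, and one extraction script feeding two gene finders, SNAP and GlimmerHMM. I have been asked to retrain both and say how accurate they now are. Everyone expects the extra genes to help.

I could simply rerun the script, but it fixes how much DNA surrounds each gene. With a large training set, long flanks can lower SNAP's exon sensitivity and specificity by something like ten points, enough to swallow the benefit of all that curation. GlimmerHMM may even like them slightly. I therefore need a separate choice for each.

I'll reserve one chromosome for testing and withhold other genes for tuning. The remainder get extracted with 250, 500 and 1,000 bases per side, with coordinates adjusted and no genes lost. That gives me six models to run over the tuning chromosomes.

Within each tuning gene's coding span, I'll count exons matching at both ends, as a fraction of reference exons and of predicted exons. Whole-gene scores could hide the loss, so I won't substitute them.

Short flanks aren't established as best for every genome. I'll keep whichever length wins for each program, provided it still wins after I resample the training genes, and then evaluate the test chromosome once.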